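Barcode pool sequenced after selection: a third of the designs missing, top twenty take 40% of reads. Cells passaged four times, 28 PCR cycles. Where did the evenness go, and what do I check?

My best bet is a bottleneck at transfection or selection. If you got only about one independent transfectant per design, chance alone would leave roughly a third missing, and the earliest clones to recover would dominate.

Next likeliest is a pool that was uneven to begin with, followed by PCR from too few genomes. Twenty-eight cycles can add bias, but seldom lose a third of the designs when template is plentiful. Four passages matter mainly if you transferred few cells or the designs affect growth.

To separate these, sequence the input DNA pool alongside two independent PCRs from your existing genomic DNA, plus the earliest frozen cells if you have them. Aim for a few hundred reads per design, and check that the missing barcodes aren't among the unmapped reads.

If the input is already skewed, remake it, recovering at least 100 colonies per design on plates. If the duplicate PCRs disagree, use enough genomic DNA for several hundred genomes per design, spread over several reactions, and stop while amplification is still exponential. If the input is even and the PCRs agree, the loss happened in the cells. Different winners in independent transfections then indicate a bottleneck, while the same winners suggest real fitness differences.

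For the next attempt, plate dilutions of a small aliquot under selection straight after transfection to count independent transfectants, because a dense flask tells you nothing about diversity. Pool enough transfections to reach at least 100 per design, carry 500 to 1,000 cells per design through every passage, and harvest a baseline as soon as the untransfected control has died. If that scale is out of reach, split the library into smaller pools.

Don't read the missing designs as lethal on this evidence. Keep the current pool until you have the PCR comparison, since an amplification problem can be fixed without transfecting again.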